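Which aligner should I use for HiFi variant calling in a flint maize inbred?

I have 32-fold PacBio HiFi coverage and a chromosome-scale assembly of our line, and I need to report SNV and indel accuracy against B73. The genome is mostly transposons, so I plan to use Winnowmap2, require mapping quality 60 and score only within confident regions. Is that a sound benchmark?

First test whether reads from sequence that B73 lacks are corrupting your calls. They land on related repeats, even at mapping quality 60 inside confident regions, and can make half your SNV calls false.

Align your assembly to B73 with minimap2 asm5 to obtain truth variants and one-to-one regions. Simulate reads from the assembly at 10-fold and 30-fold coverage. Run your pipeline on all of them, then on only those with over half their bases originating in one-to-one regions. For both runs, use GATK HaplotypeCaller at ploidy 2 and discard calls with quality by depth below 2, or below 5 for single-base indels.

If filtering restores precision and extra depth stops hurting, mismapping is responsible, though the filter may cost recall. You could then try a closer reference or pangenome and benchmark again, since neither is a proven fix.

Make minimap2 your default. Winnowmap2 ties it in humans, but expect lower F1 in divergent plants. Evidence for that ranking is thin, and minimap2-derived truth may favor minimap2, so score both.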